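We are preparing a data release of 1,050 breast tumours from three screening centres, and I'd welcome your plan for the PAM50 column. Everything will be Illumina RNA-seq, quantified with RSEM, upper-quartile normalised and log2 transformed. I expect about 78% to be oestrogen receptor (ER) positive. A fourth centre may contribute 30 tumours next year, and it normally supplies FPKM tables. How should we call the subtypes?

Plan on two rounds of classification. A single round centred on a sampled subset leaves about 5% of RNA-seq calls differing between draws, even with a big, ER-matched sample, because borderline tumours change sides as the reference shifts.

For round one, centre all tumours on the gene medians of 150 ER-positive and 100 ER-negative cases, and choose the centroid with the top Spearman correlation.

For round two, use those labels to compute subtype means for every gene from all 1,050 uncentred profiles. Combine the means with equal weight per subtype, skipping Normal-like if it is sparse. Subtract this average of within-class averages from the uncentred log2 data and call the subtypes again. Run-to-run disagreement drops to roughly 1–2%.

Release the round-two calls with near-tie flags and the reference itself. Applying an RSEM reference to FPKM values lowers agreement, so ask the fourth centre for raw reads, run them through your RSEM pipeline and normalisation, and classify those 30 tumours against the released reference.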